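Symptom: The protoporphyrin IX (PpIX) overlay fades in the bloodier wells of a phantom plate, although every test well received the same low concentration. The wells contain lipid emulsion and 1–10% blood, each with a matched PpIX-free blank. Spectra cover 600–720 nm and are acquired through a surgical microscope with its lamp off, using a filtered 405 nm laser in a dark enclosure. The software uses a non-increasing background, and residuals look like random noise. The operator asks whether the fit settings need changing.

**Likely cause:** Blood absorbs the excitation and some emission, leaving less signal relative to noise. Across this range of blood content, the detection limit can increase by more than an order of magnitude.

**What is ruled out:** A downward-only background can also suppress faint overlays when excitation comes from a filtered white lamp. Reflected leakage then adds a rising component that the model cannot follow. In this setup the lamp is off and a laser supplies the light, so that component is absent. The featureless residuals agree.

**Action:** Leave the background setting as it is.

1. Compare each well with its matched blank, and require a contrast-to-noise ratio above three.

2. Lengthen the exposure or average frames if more sensitivity is needed, watching for photobleaching.

3. Run a dilution series at each blood level to establish its detection limit.

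4. Continue to base opacity on each pixel's fit uncertainty. Report faded wells as near or below their detection limit, since fading does not show that PpIX is absent.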